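Biochemists pass proteins through a sizing column to discover whether they bind one another. Partners held by opposite charges can separate en route, because salt masks their attraction while the column dilutes them. They then look like strangers.

Others capture an enzyme complex on beads to study its regulation. Isolation probably removes a bound molecule, ADP, whose slow departure is what the regulators appear to hasten, so they seem dispensable. Each preparation sheds something that matters.

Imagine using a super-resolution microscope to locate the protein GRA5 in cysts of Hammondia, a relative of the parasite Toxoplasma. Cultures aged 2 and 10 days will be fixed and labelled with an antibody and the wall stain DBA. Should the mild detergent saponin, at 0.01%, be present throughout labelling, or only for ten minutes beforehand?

Here too, a lightly attached molecule must survive lengthy handling. Detergent is the column or the bead wash, and GRA5 is what might be shed. Sharper optics would simply give a sharper picture of a depleted boundary.

Toxoplasma cysts become more vulnerable with age, and continuous saponin strips their GRA5 so that it seems to migrate inward. Hammondia may or may not follow suit, but the safer choice is ten minutes, followed by detergent-free solutions. Gentleness has a price, since DBA then fails to stain Toxoplasma walls at days 1 to 3. Keep a second sample of each age in saponin, both to show the wall and to test whether longer exposure erases the rim.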